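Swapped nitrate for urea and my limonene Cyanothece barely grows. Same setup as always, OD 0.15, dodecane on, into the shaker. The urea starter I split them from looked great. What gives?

My best bet is the dodecane, assuming your starter had no overlay. It is nearly harmless to Cyanothece on nitrate but can inhibit dilute cultures on urea. Let them grow for about 72 hours before adding it. The healthy starter suggests they can use urea, leaving these causes, likeliest first:

1. The overlay and urea together overstress a thin culture. Waiting probably loses little limonene, whereas stunted growth lowers production for the whole run. If 72 hours isn't enough, wait for OD 0.5 or so, or inoculate more heavily.
2. Dilution exposes the cells to more light and more urea per cell, and released ammonia can become toxic. Halve the light for two days, buffer near pH 7.5 with 20 mM HEPES, and feed 1 mM urea about every four days, avoiding doses above 2 mM.
3. The flask medium differs from the starter's. Remake it with fresh, filter-sterilised urea, since autoclaving releases ammonia, and include about 0.5 micromolar nickel for urease.

To separate these, split one starter into duplicate flasks at OD 0.15 and 0.5, with and without dodecane, and watch for four days. Failure only under dodecane points to the first cause, failure in all dilute flasks to the second, and failure everywhere to the medium or an ageing starter. Use a young starter, because urea cultures can look good shortly before bleaching.

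Even with the delay, expect less limonene per litre than on nitrate. If you need limonene meanwhile, grow on nitrate, then wash and resuspend densely in urea medium.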